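Dear colleague,

A quick look at inactive Parkin fused to GST would persuade you that this enzyme needs no catalysis to gather on damaged mitochondria. Normally it does. The tag pairs with itself and restores recruitment, probably because each docked molecule brings another along. What looks like a property of a protein can belong to its fusion, which brings me to your question.

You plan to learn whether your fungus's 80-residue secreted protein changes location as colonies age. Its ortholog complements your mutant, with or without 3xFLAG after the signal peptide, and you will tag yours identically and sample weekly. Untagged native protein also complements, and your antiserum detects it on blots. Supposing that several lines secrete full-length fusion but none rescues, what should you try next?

Your design's only credentials come from another protein. An appendage can make or break contacts, depending on what carries it. Parkin's tag supplies a behaviour, whereas yours would apparently remove one, so the two needn't share a mechanism. But your time course, like those mitochondrial pictures, could describe only the fusion.

Orthologs that replace each other can differ completely in tolerating a tag, for reasons unknown, and correct localization won't reveal it. So stop collecting lines. Try a single Strep tag and another insertion site, scoring rescue against the untagged complement, and be prepared for both to fail. Keep the working ortholog fusion to image as a declared surrogate. At each age, check it by fractionating untagged colonies and blotting for the native protein, with compartment markers and a rupture control.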